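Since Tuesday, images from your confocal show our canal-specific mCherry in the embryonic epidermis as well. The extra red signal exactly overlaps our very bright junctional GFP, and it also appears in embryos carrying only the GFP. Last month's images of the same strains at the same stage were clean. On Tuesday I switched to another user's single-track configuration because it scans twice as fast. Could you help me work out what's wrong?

This is almost certainly GFP bleeding through into the red channel. In a single track, both lasers are on together, so the long emission tail of your bright GFP reaches the mCherry detector. The red junctions in GFP-only embryos rule out real mCherry expression.

Reload the settings from one of last month's files, or set up two sequential tracks: 488 nm excitation with detection at about 500 to 540 nm, and 561 nm with detection at about 590 to 650 nm. Switch tracks every line so that embryo movement doesn't misalign the colors.

To confirm, image a GFP-only embryo in the borrowed configuration and turn off the 488 laser. The red junctions should vanish. If they appear with your sequential settings, check that 488 isn't still enabled in the red track.

You can recover speed by cropping the field or scanning bidirectionally. If you need simultaneous acquisition, lower the 488 power and start the red window nearer 610 nm, at some cost in mCherry signal. Any remainder can be removed by linear unmixing, using unsaturated single-color controls taken at identical settings.

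The green images collected since Tuesday should be fine, but repeat anything used for red intensity or colocalization.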